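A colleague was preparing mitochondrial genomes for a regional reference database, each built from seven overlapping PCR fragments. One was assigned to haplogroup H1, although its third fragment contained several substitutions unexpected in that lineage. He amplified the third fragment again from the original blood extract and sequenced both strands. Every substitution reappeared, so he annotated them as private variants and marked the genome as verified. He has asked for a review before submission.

Hold the submission until at least one of the other six fragments has also been amplified afresh from the extract. The repeat supports the origin of fragment three only. In a mix-up the odd fragment is usually foreign, but because this one reproduced, any exchange would lie among the fragments that supplied the H1 assignment. There is little evidence on how often the majority is wrong, but the following steps will check it for this sample.

1. List all differences from the reference, recording both extra variants and missing H1 markers.

2. Look for a second lineage that explains them, including among the laboratory's other samples. Mitochondrial DNA does not recombine, so a switch at the edges of fragment three suggests two sources.

3. Score the conflicts against each lineage, leaving out private variants that neither explains. Count 3 for coding transversions and indels, 2 for ordinary coding transitions, 1 for coding hotspots and ordinary control-region changes, 0.5 for control-region hotspots, and 0 for unstable control-region repeat lengths. Take the lower total. Investigate from 3, and regard 6 as strong evidence of a mosaic. Low totals can miss exchanges involving short fragments, close relatives or poorly known lineages.

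4. Obtain fresh data on both sides, which is the decisive step. Make sure the repeat covered all of fragment three and its overlaps. Then amplify a majority fragment from the extract and read sites that distinguish the lineages. Stored products would only repeat a swap. If DNA allows, test every fragment, as several may have been exchanged.

5. Classify each new sequence by itself. If the majority changes, resequence the whole genome and reassign its haplogroup. If both sides reproduce and fit one lineage, his annotation stands. If two lineages persist, investigate contamination or nuclear copies. Had fragment three changed to match a confirmed majority, it would have needed complete replacement.

6. Verify expected markers and agreement of raw overlap reads in the final assembly. If an exchange occurred, seek the donor among near-identical genomes in the batch and check whether it received this sample's fragments.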